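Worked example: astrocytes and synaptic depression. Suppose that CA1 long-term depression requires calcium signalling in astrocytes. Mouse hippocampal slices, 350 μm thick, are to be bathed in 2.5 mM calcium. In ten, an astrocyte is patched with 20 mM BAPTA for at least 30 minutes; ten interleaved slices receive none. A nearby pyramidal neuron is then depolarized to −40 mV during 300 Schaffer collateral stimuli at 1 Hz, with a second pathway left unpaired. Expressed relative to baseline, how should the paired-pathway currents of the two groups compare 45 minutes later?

Pairing 1 Hz stimulation with depolarization to −40 mV partly relieves the magnesium block of NMDA receptors and normally produces input-specific depression. The 2.5 mM bath calcium supports this, and 30 minutes allows BAPTA to spread through gap junctions and buffer calcium in neighbouring astrocytes.

BAPTA could also reach places where it is unwanted. Some escapes as the pipette approaches, briefly chelating extracellular calcium, but this tiny volume is cleared by diffusion and perfusion long before induction. The charged chelator does not readily cross membranes, and astrocytes are not appreciably coupled to pyramidal neurons, so it should not reach neuronal calcium channels or sensors from inside.

The pipette solution also brings counterions and dialyses the astrocyte, which might disturb potassium handling. To block plasticity generally, that disturbance would have to alter transmission or depolarization substantially. However, an osmotically balanced potassium-based solution resembles the cytoplasm, Kir4.1 channels and the sodium pump do not need calcium transients, and 1 Hz stimulation imposes a modest potassium load. The neuron's voltage is also set by the clamp. Patching astrocytes without BAPTA would formally separate dialysis from chelation, but a general failure is unlikely.

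Given the premise, paired-pathway currents in control slices should remain depressed at 45 minutes, at roughly 50–70% of baseline, while those in BAPTA-loaded slices should be near 100%. The BAPTA group should therefore have the larger normalized currents, with the unpaired pathway staying near baseline in both groups.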